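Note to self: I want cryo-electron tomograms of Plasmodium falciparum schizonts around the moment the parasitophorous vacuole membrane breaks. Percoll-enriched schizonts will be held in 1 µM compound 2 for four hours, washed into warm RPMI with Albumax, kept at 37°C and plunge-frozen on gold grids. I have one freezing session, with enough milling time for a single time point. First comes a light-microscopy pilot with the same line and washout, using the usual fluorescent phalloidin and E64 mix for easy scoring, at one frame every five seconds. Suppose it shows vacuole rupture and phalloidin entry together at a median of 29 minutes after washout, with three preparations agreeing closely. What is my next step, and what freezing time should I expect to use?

The pilot and the freezing share a line, an arrest and a washout, but the pilot cells also sit in E64 and phalloidin. With only one time point to mill, I need to know whether the 29 minutes belongs to the parasites I will actually freeze.

Five-second frames are ample for a delay of many minutes, so sampling doesn't worry me. Four hours in compound 2 should collect mature schizonts at the same step, and agreement among three preparations argues against erratic staging or washing. However, all three contained the same additives, so their agreement cannot expose a shared bias.

Phalloidin is an unlikely culprit, because it stays outside until the red cell membrane becomes permeable. E64 is harder to dismiss. It is used to block final rupture of the red cell while letting the vacuole break, but allowing an event does not guarantee leaving its timing alone. It inhibits cysteine proteases broadly, and here it is present throughout the cascade I am timing.

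Two details make me take that seriously. Releasing the kinase block should trigger secretion promptly, with vacuole rupture following in roughly ten to twenty minutes, so 29 seems slow. I would also expect the vacuole to break before the red cell becomes permeable, whereas here the events coincide. Neither proves interference, but both would fit delayed vacuole rupture. Results differ between labs on whether E64 causes such a delay.

I could add E64 to the grids to match the pilot, but I would then be imaging membrane breakdown under an inhibitor that might alter it. Without E64, cells leave soon after the vacuole breaks, so freezing late would give me mostly free merozoites and stragglers.

My next step is to repeat the pilot without E64 or phalloidin, in the freezing medium at a verified 37°C, scoring vacuole rupture in transmitted light by the sudden spreading of the merozoites. I will plunge at that median, counting grid loading and blotting within the interval. I expect about 15 to 20 minutes after washout. I am moderately confident it will be earlier than 29, but much less sure of the number, which the additive-free movie will decide.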